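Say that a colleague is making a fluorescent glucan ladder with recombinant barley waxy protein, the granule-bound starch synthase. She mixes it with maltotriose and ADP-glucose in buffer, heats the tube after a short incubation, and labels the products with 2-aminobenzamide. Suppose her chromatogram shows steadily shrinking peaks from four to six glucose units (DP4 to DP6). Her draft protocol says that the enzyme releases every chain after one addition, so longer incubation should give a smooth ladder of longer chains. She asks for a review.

The reaction was stopped before the lengths at which this enzyme changes behavior. Her description fits products through DP6. Beyond that, she should expect a buildup of DP7 and a shallow tail to about DP20, with activity nearly tripling at DP8.

She should repeat the run with 1 mg/mL enzyme, 5 mM maltotriose and 7.5 mM ADP-glucose, sampling before donor addition and for up to 24 hours, until products pass DP7. Late samples with increasing material below DP3 should be left out.

Next she should measure initial rates on each available length by coupled ADP detection. These supply k in the release model dc(n)/dt = k(n−1)c(n−1) − k(n)c(n), where c(n) is the concentration of length n. Model and chromatogram should be compared at equal glucose incorporation, trying several rates above DP8.

The tail could come from retained chains or from much faster extension of released ones. To claim retention, she needs DP8 reactions at several low conversions, corrected for starting impurities, in which the share of products with multiple additions extrapolates to a clearly positive value at zero conversion. For now, the protocol should describe length-dependent elongation and take its harvest time from the full time course.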